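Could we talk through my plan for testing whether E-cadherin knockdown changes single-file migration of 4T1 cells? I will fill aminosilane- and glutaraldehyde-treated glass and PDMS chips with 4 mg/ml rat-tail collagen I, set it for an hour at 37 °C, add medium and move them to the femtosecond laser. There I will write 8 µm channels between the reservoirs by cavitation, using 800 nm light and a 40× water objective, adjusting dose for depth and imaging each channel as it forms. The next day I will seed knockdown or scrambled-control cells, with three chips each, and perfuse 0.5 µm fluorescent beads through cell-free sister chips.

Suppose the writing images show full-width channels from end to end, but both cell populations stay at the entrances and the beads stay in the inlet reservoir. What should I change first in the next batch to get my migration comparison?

The beads are the most telling part of that result. Cells might refuse an 8 µm opening because their nuclei are stiff or because they cling to their neighbours, but neither explains excluding a 0.5 µm bead from a chip with no cells in it. Assuming you have a pressure difference across the gel, the channels probably aren't open, and you have learned nothing yet about E-cadherin.

Could the laser have missed a stretch? You adjusted for depth and saw full width from end to end, which argues against underdosing or unwritten plugs at the entrances. Trapped gas could block flow, but bubbles that small should dissolve overnight. Gel peeling from the walls is unlikely with your surface treatment, and would tend to let beads bypass the channels.

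What your images cannot tell you is whether the channels lasted. Cavitation makes space largely by pushing collagen aside, so an image taken during writing can show a bubble holding the gel open. Once the gas goes, the lumen survives only if the displaced fibrils stay packed in its wall. A narrow channel needs very little recovery to close.

That makes me look at the age of your gel. After an hour it looks set, but fibril assembly and the bonds between fibrils can still be developing. A young network may relax into the opening, and collagen that is still assembling may bridge it. More laser power could leave a lasting hole, but risks losing the width that enforces single file. Denser collagen or chemical crosslinking might help too, but would change the matrix your cells respond to more than waiting would.

I am fairly confident that the channels would have closed after writing, and only moderately sure that gel age is the cause. I would first let the filled chips mature under medium at 37 °C for at least a day before writing, keeping the collagen concentration and target width unchanged. Then run your bead test the day after writing, and seed only once beads pass through.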